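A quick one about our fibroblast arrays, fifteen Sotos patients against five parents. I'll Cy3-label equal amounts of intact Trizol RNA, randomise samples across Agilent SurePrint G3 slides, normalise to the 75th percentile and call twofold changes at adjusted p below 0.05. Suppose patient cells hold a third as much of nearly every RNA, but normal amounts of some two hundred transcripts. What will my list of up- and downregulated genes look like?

Take a control cell containing 300 units of RNA and a patient cell containing about 100. Ribosomal RNA makes up most of both totals and, under the supposition, falls along with nearly everything else. Trizol recovers roughly the same proportion from each, so the difference survives extraction as a lower yield per cell.

It disappears when equal masses are taken for labelling, because the patient tube then represents three times as many cells. A typical transcript, at one third per cell, is restored to the control amount. A spared transcript, normal per cell, is now three times as abundant. Labelling and hybridisation carry these proportions forward. Probe and dye biases are shared between groups and largely cancel, although compression near background or saturation could pull some ratios below twofold.

Normalising to the 75th percentile cannot recover the loss, since it aligns the bulk of the transcripts, and two hundred exceptions barely move that percentile. It would erase the global difference even if RNA from equal cell numbers had been loaded.

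The list will therefore show up to about two hundred genes apparently upregulated roughly threefold (log2 change near 1.6), with almost nothing downregulated. The apparent hits are the genes that did not change per cell, while the thousands that fell look normal. To recover the true picture, count the cells, add external RNA spike-ins in proportion to cell number at lysis, and normalise to those. RNA yield per cell or per unit of DNA would provide a quick check on the threefold deficit.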